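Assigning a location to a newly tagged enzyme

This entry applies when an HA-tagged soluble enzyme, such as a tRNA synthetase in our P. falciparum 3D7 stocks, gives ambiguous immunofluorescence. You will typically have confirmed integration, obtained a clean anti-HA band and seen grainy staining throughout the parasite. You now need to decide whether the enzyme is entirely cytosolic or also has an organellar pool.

1. Grow synchronized 30–34 h trophozoites in normal-sodium medium, because KAE609 makes these parasites permeable to saponin.
2. Qualify the saponin by confirming drug-dependent aldolase release, because lots vary.
3. **Expose matched aliquots to vehicle, 100 nM and 1 µM KAE609 for 2 h, and decide from 1 µM.** Doses justified by growth EC50 or aldolase loss can create false organellar pools. A cytosolic enzyme partly retained at 100 nM can vanish at 1 µM, while mitochondrial and apicoplast signals remain.
4. Add saponin to 0.05% without removing the drug, then wash twice in PBS to discard released protein.
5. Solubilize in 2% SDS and blot equal parasite equivalents. Divide treated HA/EXP2 by vehicle HA/EXP2, since this membrane protein controls for recovery.
6. Probe for aldolase. If it remains, examine stage and saponin before escalating the dose, because rings or a poor lot may be responsible.
7. Verify that soluble organelle markers stay. Complete HA loss then supports a cytosolic location, while retention suggests an organellar or membrane-associated pool.
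8. Seek a dose plateau before quoting percentages, because this dosing is supported by only one enzyme.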